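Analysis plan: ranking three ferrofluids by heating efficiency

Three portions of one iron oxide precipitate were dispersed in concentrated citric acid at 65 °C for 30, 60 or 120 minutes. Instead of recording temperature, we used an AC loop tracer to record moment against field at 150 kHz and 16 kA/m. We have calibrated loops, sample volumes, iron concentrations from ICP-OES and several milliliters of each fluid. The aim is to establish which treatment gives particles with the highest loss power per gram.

The fluids spent different times in warm citric acid, which etches iron oxide. Around half of the iron may now be in complexes or fragments below about 3 nm, and that share may differ between portions. ICP-OES counts this iron, although it adds almost nothing to loop area. Dividing by total iron could therefore rank the fluids by how much dissolved. Our primary outcome will be power per gram of magnetic oxide, obtained as follows.

1. We will seal a known volume V of each finished fluid in a DC magnetometer holder, freeze it at 250 K and measure its moment up to 5 T.
2. After subtracting the water and holder backgrounds, we will fit the linear high-field region. Its zero-field intercept is the spontaneous moment, m₀. The reading at 5 T is unsuitable because it includes paramagnetic iron.
3. We will size the treated cores by electron microscopy and assign a matching bare-core specific magnetization, σ, such as 50 A·m²/kg for 7–8 nm. A bulk value would exaggerate performance.
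4. The magnetic oxide concentration will be c = m₀/(σV), which is in kg/m³, or mg/mL, for SI inputs.
5. Power P will be frequency times the background-corrected loop area, with moment in A·m² and field in tesla. Specific loss power in W/g will be P divided by the grams of magnetic oxide in the loop tracer, found from c and that sample's volume.

As a cross-check, we will calculate the magnetic fraction, F = 0.70c/(total iron concentration). A citrate-free dispersion of the precipitate should give F near one, and otherwise we will review σ and the calibrations. Any low F should come with a positive high-field slope and a low-temperature upturn in field-cooled magnetization.

Each result will be reported with F, σ, field amplitude and frequency. Because it scales with σ, its error will include the uncertainty in that choice.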